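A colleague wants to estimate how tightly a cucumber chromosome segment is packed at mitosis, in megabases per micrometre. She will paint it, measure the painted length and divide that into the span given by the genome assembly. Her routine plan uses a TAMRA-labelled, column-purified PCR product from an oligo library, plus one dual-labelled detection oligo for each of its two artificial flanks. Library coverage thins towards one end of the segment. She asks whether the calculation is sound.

The arithmetic is sound, but it depends on seeing where the segment ends. If the sparse end fades into background, the measured length will be too short and the packing estimate too high.

Her detection mix gives away signal that would help there. Both strands of the PCR product carry flanks, making four binding sequences, and she is addressing only two. In cucumber mitotic painting, four secondaries give a brighter signal and more detail in sparse regions than two. The complementary pairs do anneal in solution, but the gain survives. Making single-stranded probes is unnecessary, since they give comparable painting with two secondaries.

She should take the span in megabases between the outermost probe oligos, because sequence beyond them stays dark. Before measuring any lengths, she should order the reverse complements of her two secondaries, with TAMRA at both ends, and premix all four at 10 μM. She should then denature 1 μL of that premix with the double-stranded probe in the hybridization mixture and hybridize overnight at 37 °C.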